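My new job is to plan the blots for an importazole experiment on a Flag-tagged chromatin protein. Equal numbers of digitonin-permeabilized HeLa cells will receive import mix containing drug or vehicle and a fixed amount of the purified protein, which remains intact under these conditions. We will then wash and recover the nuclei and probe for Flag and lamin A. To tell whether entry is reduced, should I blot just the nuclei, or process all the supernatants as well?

Importazole with a Flag blot makes me think about protein abundance. When human cells make a tagged protein after transient transfection, the drug can weaken its cytosolic band along with its nuclear band. Not every lab sees totals fall, so in that setting I would check whole lysates, add a non-nuclear Flag control and compare the two losses.

Here, though, I am supplying permeabilized cells with equal amounts of a stable, purified protein. Both reactions have the same cargo available, so the nuclear band answers the question directly. Supernatant measurements would correct for a difference that this design has already removed.

I will split one master mix, match the solvent, and keep incubation and washing identical. A reaction lacking transport factors and energy will show how much cargo merely sticks. Using unsaturated bands, I will divide Flag by lamin A, subtract that background, and compare drug with vehicle across three independent runs.

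I will blot just the nuclei and take a consistent decrease as reduced import.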